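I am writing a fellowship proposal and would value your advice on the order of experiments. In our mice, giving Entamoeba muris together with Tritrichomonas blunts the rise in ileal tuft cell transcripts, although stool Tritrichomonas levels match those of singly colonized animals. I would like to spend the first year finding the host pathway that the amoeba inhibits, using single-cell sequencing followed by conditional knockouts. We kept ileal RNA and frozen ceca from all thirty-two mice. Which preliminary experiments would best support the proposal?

Thaw the ceca first, because your whole year depends on the two groups having carried similar populations. Stool cannot establish that. Tritrichomonas can dwindle in the cecum while fecal copies hold up, and you could end up sequencing an epithelium that is just less stimulated.

Purify DNA from around 150 mg of contents per mouse and run ribosomal DNA qPCR alongside an amplicon standard curve. Make your first figure a plot of tuft expression against cecal copies, with the stool version beside it. Then fit expression to cecal burden, infection group and sex. Skip ileal qPCR, which often fails, and do not let high cecal succinate persuade you that the stimulus is intact.

If co-infected mice sit lower on a shared line, build the first aim around competition between the protists. If they respond less at similar burdens, searching for another mechanism is justified. You could then give 100 mM succinate in drinking water for four weeks, with and without the amoeba, although that dose may mask partial inhibition.

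Evidence for the burden explanation is slim and correlational, so let your own plot decide.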